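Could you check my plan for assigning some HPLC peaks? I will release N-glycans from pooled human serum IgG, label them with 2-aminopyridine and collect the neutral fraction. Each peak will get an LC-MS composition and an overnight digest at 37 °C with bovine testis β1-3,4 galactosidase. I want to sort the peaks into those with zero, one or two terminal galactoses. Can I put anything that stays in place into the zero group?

On human IgG, galactose sits directly on the antenna GlcNAc, and that is an ordinary substrate for your enzyme. An unmoved peak would be ambiguous in a sample such as zebrafish egg free glycans, where antennae thought to carry a Galβ1-4Gal cap have been seen to withstand this galactosidase. Your glycans have no such cap, so the usual reading applies.

Split the neutral fraction into a digest and a no-enzyme blank, and incubate a known Galβ1-4GlcNAc standard with enzyme alongside them. Confirm that the standard digests completely. Then match each starting peak to its product, counting one galactose for every 162 Da lost. The fucose on these glycans is on the core and does not obstruct the digest, so you need no fucosidase step. Expect the nongalactosylated peaks to grow as products join them, and take your proportions from the blank.

You have no need for a capped standard or a higher dose. Once the control has digested, put the peaks that stay in place into the zero group.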